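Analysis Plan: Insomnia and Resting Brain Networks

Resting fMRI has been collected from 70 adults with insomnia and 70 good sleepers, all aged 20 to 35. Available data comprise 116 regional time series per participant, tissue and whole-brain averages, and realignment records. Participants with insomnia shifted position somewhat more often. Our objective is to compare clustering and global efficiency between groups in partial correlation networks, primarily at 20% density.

Preprocessing will remove drift, white matter and cerebrospinal fluid signals, and 24 motion terms (current and preceding realignment parameters, plus their squares).

Before graphical lasso, we will fit x = a + b·g + e to each region, with g denoting the global signal, and carry forward e. We will not substitute a global node, because that leaves associations between motion and metrics unaltered, while advance regression lessens them. Nor can we rely on the estimator alone: our primary density falls within its vulnerable range of about 5–25%, and only denser graphs are largely spared.

Because global regression can bias group contrasts, all results will also be reported without it. Penalties will be tuned per participant to shared densities between 2% and 50%.

As the expected benefit has limited supporting evidence, we will compare each metric's correlation with mean framewise displacement between pipelines at every density, bootstrapping participants with their paired results.

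The final model will be metric ~ group + mean displacement + average pairwise correlation. It may understate insomnia effects that accompany restlessness.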